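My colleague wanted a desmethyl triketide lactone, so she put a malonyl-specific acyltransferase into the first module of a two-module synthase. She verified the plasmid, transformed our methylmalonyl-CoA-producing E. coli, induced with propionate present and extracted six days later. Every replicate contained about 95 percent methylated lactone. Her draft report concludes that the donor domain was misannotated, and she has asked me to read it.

The conclusion is premature. Her replicates share a host that is short of malonyl-CoA and well fed for methylmalonyl-CoA, where a correctly annotated domain can give this result. She should introduce the malonate importer MatC and ligase MatB, keep the propionate, and add 20 mM neutralized sodium malonate. A shift of over a hundredfold is possible, though not established for her domain. Controls omitting the genes or the malonate will show whether desmethyl titre depends on both. She should judge from the supplemented culture, confirming that malonyl-CoA increased before faulting the enzyme.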